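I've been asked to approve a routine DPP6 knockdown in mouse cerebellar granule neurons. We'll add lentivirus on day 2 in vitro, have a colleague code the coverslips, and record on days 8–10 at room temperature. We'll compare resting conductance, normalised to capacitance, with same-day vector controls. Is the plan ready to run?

A reviewer would ask about biased cell selection, which the coded coverslips take care of.

The weaker point is a single endpoint with nothing to show that the response is complete by then. Whatever develops slowly gets counted as missing. Laboratory E. coli mutants that tolerate sulfonamides grow so slowly on the drug that plates read at the usual two days seem to have none, whereas colonies show within a week.

Our version of the empty plate would be a small conductance difference, and we'd wrongly blame the hairpin. These neurons haven't finished changing electrically at days 8–10. The DPP6 effect is much larger once they settle at around two weeks, probably reflecting maturation, though the size of the early shortfall is unknown. Neither normalisation nor same-day controls can restore it.

I'll approve the plan with recordings moved to days 14–18 after plating, plus feeding and spare coverslips to get there. Before comparing groups, we must see vigorous repetitive firing in controls, with no further drift in resting potential or input resistance.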